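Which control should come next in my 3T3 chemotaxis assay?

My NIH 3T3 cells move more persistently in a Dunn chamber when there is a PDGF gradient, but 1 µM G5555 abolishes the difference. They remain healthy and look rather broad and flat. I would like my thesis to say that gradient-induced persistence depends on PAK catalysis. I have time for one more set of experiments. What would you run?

Best answer: Most people would add a second inhibitor or kinase-dead PAK, but both share your drug's weakness. They leave inactive PAK in place, where it apparently collects as a scaffold and raises PI3K activity. All three could agree simply because that extra signal drowns out PDGF.

Your flat cells are a hint, though published results conflict and you should check your own line. At your usual dose and timing, blot phospho-AKT against total AKT and count cortactin rings. Continue even if phospho-AKT falls, as it does in some cancer lines, because local PIP3 patches remain possible.

Spend most of your time on four conditions: DMSO, G5555, LY294002 (start at 10 µM) and the combination. Pretreat for an hour and film equal-length movies. For each condition, take displacement divided by path length with the gradient, minus the same ratio without it.

Make sure the combination removes the excess signalling and keeps PAK inhibited. If the response returns, it can proceed without catalysis while PI3K is inhibited. If it stays below that of LY294002 alone, your claim gains support. If LY294002 alone abolishes it, this test cannot decide.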